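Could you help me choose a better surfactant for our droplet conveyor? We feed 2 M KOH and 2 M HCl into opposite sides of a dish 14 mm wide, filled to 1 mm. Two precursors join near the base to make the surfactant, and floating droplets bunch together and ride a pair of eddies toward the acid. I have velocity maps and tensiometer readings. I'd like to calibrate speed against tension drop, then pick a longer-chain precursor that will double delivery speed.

Before ordering anything, find out whether the surfactant sets the speed. Your feeds may turn those eddies themselves, in which case the calibration would select a precursor for work it does not do.

Their densities differ by roughly 60 kg/m³. For depth h, width L and viscosity μ, buoyancy gives Δρgh³/(48μL), approaching 1 mm/s before dilution. Your tensiometer difference is only an upper bound on what acts in the dish.

Keep both feeds, the depth and the pump rate fixed, and omit each precursor in turn. In every run, average the velocity map over two minutes and separately record where droplets bunch and disperse.

If the eddies keep their speed but bunching disappears, screen new precursors for how well they hold the cargo together. Seek faster delivery through depth and feed density instead. Buoyancy remains a hypothesis until you match the densities of feeds and bath with a barely surface-active additive and see the flow weaken.

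If both omissions slow the eddies, screen for speed too, giving each candidate its own omission controls.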